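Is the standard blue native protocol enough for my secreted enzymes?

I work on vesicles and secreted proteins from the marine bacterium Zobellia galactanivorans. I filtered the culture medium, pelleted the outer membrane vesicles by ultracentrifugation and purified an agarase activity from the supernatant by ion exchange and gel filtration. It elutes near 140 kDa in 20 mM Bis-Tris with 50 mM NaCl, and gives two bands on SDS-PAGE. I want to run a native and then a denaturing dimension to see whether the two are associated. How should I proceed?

Yes, the standard protocol suits this material.

The samples that need more care are vesicles dissolved in detergent. They can run as a smear even after clarification, with membrane lipid as the presumed culprit, and may improve if diluted in 0.5% dodecyl maltoside and concentrated again over a 100 kDa membrane. Your enzyme, however, is a soluble protein purified from the liquid left after the vesicles were removed. You never dissolved a membrane into it, so there is no lipid load to wash away. That filter could also let free subunits through and distort the picture you are after.

Start by centrifuging the sample briefly in the cold and measuring its protein concentration. Your salt level is low enough for the gel. Mix a few micrograms per lane with native loading buffer to give about 10% glycerol, and do not heat it or add SDS. You need no detergent, and the Coomassie G-250 in the cathode buffer will generally supply enough dye.

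Load duplicate lanes and a native ladder on a gradient gel, then run it chilled until the blue front nears the bottom. Stain the ladder and one sample lane to locate the bands. Excise the duplicate without fixing it, equilibrate it in reducing SDS buffer for 15 to 30 minutes, and seat it on top of a denaturing gel. Put some of the original sample in a side well so that you can recognise both polypeptides, then run and stain.

Two spots directly above one another, at a native size large enough to contain both, are good evidence of association. Spots at different horizontal positions mean that the proteins ran separately, either because they are independent or because a weak interaction broke in the gel. Compare their native sizes with your 140 kDa elution estimate to help tell those cases apart, remembering that both measurements depend on shape.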